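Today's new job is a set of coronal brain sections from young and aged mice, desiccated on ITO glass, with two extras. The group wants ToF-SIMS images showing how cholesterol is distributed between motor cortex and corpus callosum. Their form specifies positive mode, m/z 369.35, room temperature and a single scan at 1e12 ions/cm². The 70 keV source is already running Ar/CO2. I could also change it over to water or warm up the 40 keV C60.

The cortex is half of their comparison, so everything hangs on detecting cholesterol in grey matter. That argues against leaving Ar/CO2 on. I like how little it fragments, but I need ion counts, and for this peak in dried tissue even the rougher C60 gives more. A barely detectable cortex would make any age difference unreliable.

I cannot simply trust C60 either, since labs disagree about how well it picks up grey matter. I will change over to water first and aim for 0.20 eV/u, which means n of around 20,000.

The extras will tell me how the beams compare here, as I have only thin evidence for the size of the gaps. For each beam I will sample five unused cortical areas and five callosal ones at the requested dose, then average counts / (dose × area) by region.

Even if C60 proves brighter, I lean towards water, because they want relative abundance and it appears less vulnerable to matrix effects. Before interpreting contrast, I will check the callosum-to-cortex ratio against independently measured concentrations.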